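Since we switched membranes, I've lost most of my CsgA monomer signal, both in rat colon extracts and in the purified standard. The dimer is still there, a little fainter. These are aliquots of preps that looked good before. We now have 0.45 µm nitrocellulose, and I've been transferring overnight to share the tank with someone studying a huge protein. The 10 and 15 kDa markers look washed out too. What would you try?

Switch to a 0.2 µm membrane and shorten the transfer. CsgA monomer is only about 13 kDa and is very likely passing through the 0.45 µm nitrocellulose overnight. The faded small markers and better retained dimer both fit, so your preps are probably fine.

1. Use 0.2 µm PVDF, wetted in methanol first, for the best retention. Nitrocellulose of that pore size also works.
2. Make fresh transfer buffer with 20% methanol and no SDS, and equilibrate the gel for 10 minutes, since excess SDS weakens binding.
3. Transfer cold at 100 V for 45 to 60 minutes. A semi-dry unit at 15 V for 20 to 30 minutes would avoid the shared tank altogether.
4. On the first run, put a second membrane behind the first and probe both. Monomer on the back sheet means you should shorten the transfer further. You can also do this with your current setup to confirm the cause, using only the standard to save your colon extracts.

If you must transfer overnight, use the 0.2 µm membrane at about 15 to 20 V in the cold. Check your colleague's buffer, because recipes for huge proteins often add SDS and cut methanol.

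Should the markers recover but the monomer stay weak, treat a fresh aliquot with formic acid and dry it fully, since CsgA can aggregate in storage.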